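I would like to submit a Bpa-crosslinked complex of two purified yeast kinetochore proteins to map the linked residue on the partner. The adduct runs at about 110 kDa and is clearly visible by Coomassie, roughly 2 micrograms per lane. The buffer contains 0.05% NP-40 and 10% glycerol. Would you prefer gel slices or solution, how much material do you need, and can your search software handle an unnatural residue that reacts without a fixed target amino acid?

Gel slices are best, since the gel removes the NP-40 and glycerol and separates the adduct from free protein. One 2 microgram band may suffice, but send four or five to allow a second digest with Glu-C or chymotrypsin alongside trypsin.

Cut tightly, avoid keratin, and ship cold in tubes with a little water. Include the same region from a no-UV lane, both sequences with tags, and the Bpa position.

The search is feasible in software such as MeroX, with Bpa defined as a custom residue (251.095 Da) that links to any amino acid without further mass change. Mapping may narrow the site to only a few residues.

Before making more, check that the tryptic Bpa peptide is roughly 6 to 20 residues long, as longer ones usually need the double digest.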